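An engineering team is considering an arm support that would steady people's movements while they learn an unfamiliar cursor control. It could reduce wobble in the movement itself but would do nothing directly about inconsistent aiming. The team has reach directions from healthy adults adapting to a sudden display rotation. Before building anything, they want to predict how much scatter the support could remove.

The benefit depends on execution variance, σ². Each reach deviates from the noise-free learning curve by r = d + v, a plan deviation plus execution noise. Plans persist, while corrections oppose v, so schematically d_next = ad − βv + w, with fresh planning noise w. Therefore,

Cov(r_next, r) = a·Var(d) − βσ².

An early rise in this autocovariance thus indicates growing planning noise, and a fall indicates growing execution noise. Check it in moving windows against simulations, because AIC evidence is weak. If it rises, forecast from a two-rate fit with Var(w_fast) = s² + κ²(fast state)². Assuming constant noise would inflate σ² and oversell the support.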